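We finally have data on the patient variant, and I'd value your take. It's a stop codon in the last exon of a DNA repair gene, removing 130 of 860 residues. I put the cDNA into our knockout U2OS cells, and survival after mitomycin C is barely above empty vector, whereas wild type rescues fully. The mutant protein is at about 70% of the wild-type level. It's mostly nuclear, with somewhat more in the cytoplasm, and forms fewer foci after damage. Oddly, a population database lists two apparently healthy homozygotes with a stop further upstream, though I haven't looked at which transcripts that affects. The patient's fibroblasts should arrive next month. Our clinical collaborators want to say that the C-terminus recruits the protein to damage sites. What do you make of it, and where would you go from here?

You have good evidence that the variant severely impairs function, but the recruitment claim is premature. A modest drop in protein is unlikely to explain near-null survival. Defective recruitment is plausible, but fewer foci could also reflect poor retention, reduced nuclear import or misfolding. A stop inside a domain can leave a remnant that disables the rest of the protein, even if the domain itself is dispensable. For now, I would write that "the truncation impairs mitomycin C resistance and reduces accumulation in damage-induced foci."

I would proceed in this order.

1. Check the homozygotes today, since they could change the interpretation. Look at the affected transcripts, exon usage across tissues, read quality and neighboring variants that might restore the codon. A skipped or minor exon would resolve the puzzle. A real stop in the main transcript would call for checking nonsense-mediated decay, reinitiation or rescue by splicing, and for caution about pathogenicity, although database inclusion does not guarantee health.

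2. See whether the patient's stop splits a predicted domain. If so, delete that whole domain and tail, trying two or three endpoints, and test survival alongside the upstream variant. Rescue is uncertain, but would show that the C-terminus is dispensable in this assay, and could explain healthy homozygotes alongside a harmful patient allele.

3. Separate localization from function. Add a strong nuclear localization signal to both mutant and wild type, then compare survival and foci at matched nuclear levels, ideally near endogenous expression. Rescue would point to import as the main defect.

4. Test whether the tail is sufficient. Express the last 130 residues with GFP and a nuclear localization signal, adjusting the boundary to preserve any predicted domain. Measure recruitment after laser microirradiation alongside wild type and mutant, including in knockout cells so that endogenous protein cannot carry it there. Recruitment would support your collaborators, while failure would be inconclusive.

5. If the tail is not sufficient, test binding to known partners and use FRAP to assess retention. Restoring foci and survival with an unrelated damage-targeting domain would be strong evidence that targeting is the defect.

When the fibroblasts arrive, measure transcript, protein, mitomycin C sensitivity and correction by wild-type cDNA. A last-exon stop should escape nonsense-mediated decay, but cDNA overexpression can conceal instability. Order an antibody against the N-terminal region now, because a C-terminal one may miss the mutant entirely.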